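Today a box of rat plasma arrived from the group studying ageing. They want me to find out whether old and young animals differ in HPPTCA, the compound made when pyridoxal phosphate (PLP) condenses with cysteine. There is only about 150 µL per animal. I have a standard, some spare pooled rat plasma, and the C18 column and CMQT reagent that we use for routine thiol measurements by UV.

What I need most is a five-hour gap after the acid. I would normally rush an unstable compound onto the column, but at that point almost none of this one is labelled. Its sulfur is tied up in a ring, which acid probably opens, and unused CMQT then traps it slowly. Injecting too soon would understate the rats' levels, or overstate them if only the calibrators went early. Cysteine would look fine either way.

I will make calibrators by adding 1–100 µM HPPTCA to the pool, from stock kept dark at 4 °C for no more than four hours. Every tube gets 50 µL of plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine for 15 minutes. Next comes 10 µL of 0.1 M CMQT for five minutes, then 10 µL of 3 M perchloric acid.

Then the whole rack stays at room temperature for five hours. Ice, neutralization or stripping out the CMQT would interfere with the reaction I need.

Afterwards I will pellet the protein for ten minutes at 12,000 × g and 4 °C. The signal should last at least 48 hours in an uncooled tray. My gradient is 11–40% acetonitrile over eight minutes with 0.1 M trichloroacetic acid, pH 1.7, and I expect HPPTCA before the aminothiols at 355 nm. I will calibrate on heights minus the pool's own signal, and take percentage recovery as 100 × (spiked result − unspiked result) / added concentration.

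The schedule comes from one laboratory that did not optimize temperature. Before using precious samples, I will follow one pooled preparation hourly and the next morning, repeating that if I alter temperature, acidity, reagent excess or when I spin.

Reported levels are surprisingly far above plasma PLP and remain unconfirmed, so I also want identity controls. Separate cysteine, cystine and PLP solutions should leave that position empty, and ultrafiltrate pretreated with sodium hydroxide should lose the peak while gaining cysteine.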